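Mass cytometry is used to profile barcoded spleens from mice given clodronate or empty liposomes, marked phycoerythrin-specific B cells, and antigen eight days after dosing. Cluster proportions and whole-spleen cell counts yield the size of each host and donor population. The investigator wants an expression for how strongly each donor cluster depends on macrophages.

A cluster's size is N = B × f, where B is total splenic B cells and f is its fraction of them. Clodronate can sharply lower B despite the delay, dragging every N down without any priming defect. Dividing removes that factor, leaving f = cluster events ÷ all B cell events in that spleen. Compare f between treatments, and report B separately.

This assumes that donors shrink with the pool. Evidence is sparse and differs among laboratories, so confirm that B falls and that unimmunized recipients keep similar donor frequencies. If their donor counts hold steady instead, compare N.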